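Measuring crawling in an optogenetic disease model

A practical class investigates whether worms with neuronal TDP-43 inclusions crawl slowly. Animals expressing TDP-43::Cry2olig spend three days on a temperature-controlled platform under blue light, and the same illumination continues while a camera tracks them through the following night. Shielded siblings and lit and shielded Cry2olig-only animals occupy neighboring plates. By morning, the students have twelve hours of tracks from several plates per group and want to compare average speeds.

Before interpreting an overnight recording, establish how long the induced animals spent in darkness. Once light is withdrawn, TDP-43::Cry2olig inclusions may remain immobile by photobleaching for six hours and nevertheless disperse at roughly twelve, with fluorescence ultimately concentrated in nuclei. Experiments extending into darkness therefore require a measured inclusion lifetime.

Here the induced animals spent no time in darkness. The stimulus remained on throughout tracking, so the whole recording can be analyzed conventionally.

Calculate speed as path length divided by tracked time, applying identical quality filters to all groups. Average the worms on each plate and treat plates as replicates. Fit a two-way analysis of variance with strain, illumination and their interaction. The interaction tests whether light affects the fusion strain differently from the tag-only strain. Both controls matter, since the fusion itself impairs movement and illuminated Cry2olig can mildly affect crawling.

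Inclusion behavior is not consistent across laboratories, so students should verify induction in their own strain by imaging a few animals directly from the platform.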